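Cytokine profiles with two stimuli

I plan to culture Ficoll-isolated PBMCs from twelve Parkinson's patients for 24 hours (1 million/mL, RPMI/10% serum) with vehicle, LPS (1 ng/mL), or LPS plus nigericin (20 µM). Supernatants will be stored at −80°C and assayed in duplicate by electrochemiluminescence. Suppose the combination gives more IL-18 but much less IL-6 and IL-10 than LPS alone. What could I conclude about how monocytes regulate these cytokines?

The interpretation depends on how long the monocytes survive in each condition. Nigericin drives potassium efflux and activates NLRP3 in LPS-exposed monocytes. Caspase-1 then cleaves both pro-IL-18 and gasdermin D, so IL-18 release is coupled to pyroptosis. At 20 µM, extensive monocyte death is expected within roughly one to a few hours, and a full day with this ionophore is also toxic independently of the inflammasome.

That timing affects the cytokines differently. Monocytes already contain pro-IL-18 and can release it as they die. IL-6 must be newly made over several hours, and IL-10 accumulates later still. The LPS wells therefore have most of a day to secrete, whereas the combination wells lose their main producers early. This is enough to explain even a near-complete loss of both cytokines. Adding nigericin after a few hours of priming would still cut their production short.

The pattern would thus be consistent with inflammasome activation followed by monocyte death, and would not show that living monocytes downregulate IL-6 or IL-10. Nor would it establish anything specific to Parkinson's disease without matched controls. To examine regulation, prime with LPS for about three hours, add nigericin for 30 to 60 minutes, and compare with time-matched LPS wells, including nigericin alone and an MCC950 condition. Measure LDH release, absolute live CD14-positive counts, and cytokine transcripts or intracellular IL-6 in viable monocytes, since surviving lymphocytes can mask monocyte loss in overall viability. Use the 24-hour LPS-only cultures to assess IL-6 and IL-10 production.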